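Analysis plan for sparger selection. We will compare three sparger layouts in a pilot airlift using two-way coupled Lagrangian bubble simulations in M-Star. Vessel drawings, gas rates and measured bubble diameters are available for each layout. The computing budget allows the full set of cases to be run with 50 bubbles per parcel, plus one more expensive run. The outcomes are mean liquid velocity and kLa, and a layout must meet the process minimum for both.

All cases will use a third-law coupling exponent of n = 1. Parcel force is N^n times single-bubble force, so M-Star's customary default of 0.5 would transmit only a seventh of the push at N = 50. Circulation would roughly halve while longer bubble retention kept kLa plausible. Agreement in kLa will therefore not suffice for acceptance. The expensive run will track bubbles individually, and we will compare time-averaged velocity, holdup and kLa against it separately. Any industrial extension will require fresh stability checks, because full coupling can overload single cells.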